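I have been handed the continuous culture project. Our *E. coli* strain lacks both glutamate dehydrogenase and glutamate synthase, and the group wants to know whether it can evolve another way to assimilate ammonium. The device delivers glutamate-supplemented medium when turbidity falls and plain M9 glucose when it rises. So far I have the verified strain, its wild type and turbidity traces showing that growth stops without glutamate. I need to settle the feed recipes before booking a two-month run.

First I should test a range of ammonium concentrations, because the feed decides which mutants can win. M9 supplies about 19 mM, which suits the enzymes we removed. A stand-in, perhaps a degradative enzyme pushed backwards, could need several times that. In plain M9, the right mutant might arise and wash out, and I would wrongly blame rare mutations.

I will grow the wild type at 19, 75, 150 and 300 mM ammonium, then start glutamate-free pilot cultures of washed mutant cells at every tolerated level and watch them for at least eight days. The most productive level goes into both feeds. If nothing grows, I will go higher, tolerance permitting, before committing to months of evolution. This range is borrowed from one *Bacillus* bypass, so it is only a starting point. An osmotically matched culture will show whether salt alone matters.

Afterwards I will rebuild the mutations singly and together, measure growth against ammonium beside the wild type, and repeat the selection with the suspected route deleted. Any negative goes into my notes with its concentrations.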